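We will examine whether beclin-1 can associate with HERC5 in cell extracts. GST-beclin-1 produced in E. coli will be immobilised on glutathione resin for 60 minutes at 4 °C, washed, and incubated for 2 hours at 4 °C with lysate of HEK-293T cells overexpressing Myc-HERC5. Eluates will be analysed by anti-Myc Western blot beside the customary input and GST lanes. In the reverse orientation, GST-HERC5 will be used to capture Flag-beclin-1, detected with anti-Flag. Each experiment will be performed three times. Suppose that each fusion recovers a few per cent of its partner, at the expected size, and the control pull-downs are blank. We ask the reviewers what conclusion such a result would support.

Following the tagged partner from lysate to blot, the first place it could go astray is onto the resin or GST itself, particularly as overexpressed proteins can be sticky or aggregated. Your GST lanes expose it to the same surfaces, washes and elution. To explain the result, that background would have to approach a few per cent of input, which would be plainly visible. With comparable bait loading, the blank controls dispose of this concern. Recovery in both orientations also makes a peculiarity of one fusion or antibody unlikely.

Most of the partner stays in the unbound fraction or leaves in the washes. That is normal for a pull-down, and a few per cent is a respectable recovery, although it does not measure affinity. What reaches the blot runs at the expected size, so you are detecting essentially full-length protein, with no indication that the signal is a fragment or a covalent conjugate.

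The partner may not arrive alone, however. Beclin-1 belongs to multiprotein complexes, HERC5 associates with ribosomes, and the lysate supplies many possible bridges. A bridging molecule would work in both orientations and be invisible on your tag blots. This is a realistic possibility, but it limits only a claim of direct binding, and your question is whether the proteins can associate in extracts.

The result would support the conclusion that beclin-1 and HERC5 can associate specifically in cell extracts, with either protein as bait, directly or within a larger complex. The design is adequate for that claim. It would not establish association at endogenous levels in living cells, or that HERC5 ISGylates beclin-1. If you later want to extend the claim, binding between two purified proteins would test directness, and endogenous co-immunoprecipitation from interferon-treated cells would test physiological relevance.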